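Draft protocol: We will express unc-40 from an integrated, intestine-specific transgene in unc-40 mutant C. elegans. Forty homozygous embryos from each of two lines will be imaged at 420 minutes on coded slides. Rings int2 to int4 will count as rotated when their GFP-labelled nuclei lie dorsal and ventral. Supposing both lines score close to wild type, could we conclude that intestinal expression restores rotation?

Comments: Mosaic loss of the transgene is the usual fear in a rescue experiment, but these lines are integrated and homozygous.

My concern is that success is defined by a marker rather than by the event itself. A marker can be normal when a more demanding requirement has failed. Pancreatic progenitors grown from stem cells, for instance, can display both accepted identity markers yet yield few insulin-making cells, possibly because their patterning is altered.

Here the marker is nuclear position, and the harder task is moving whole cells around the gut. Nuclei can lie dorsal and ventral in rings that never turned, so even unrescued unc-40 embryos, which almost never rotate all three rings, appear only mildly affected. You could credit a useless transgene with rescue. Revise as follows.

1. Label intestinal membranes and general membranes in different colours, including in wild-type and unrescued controls.
2. Image about every eight minutes from before 340 minutes, tracking which cell began on the right. Mutant int2 sometimes turns backwards.
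3. Reslice transversely at 395–440 minutes, locating the midlines from the ventral neurons and the hypodermis between the dorsal muscles.
4. Credit rescue only when both boundaries have moved clockwise, viewed from the anterior, leaving one cell dorsal and one ventral.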